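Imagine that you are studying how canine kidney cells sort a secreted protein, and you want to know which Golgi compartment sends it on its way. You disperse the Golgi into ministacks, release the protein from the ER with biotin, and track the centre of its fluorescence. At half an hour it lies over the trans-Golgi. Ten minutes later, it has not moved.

An average position can fall where hardly any molecules are. Put one third of your protein at the cis face and two thirds in the trans-Golgi network, and the centre lands two thirds of the way across. So keep chasing for an hour or more while the ER drains. Count immunogold particles compartment by compartment at the half-hour mark. Add a site for furin, which mainly occupies that network, and ask whether the secreted protein emerges cut. The evidence is largely from HeLa cells, and laboratories disagree, so run these checks before choosing a route.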